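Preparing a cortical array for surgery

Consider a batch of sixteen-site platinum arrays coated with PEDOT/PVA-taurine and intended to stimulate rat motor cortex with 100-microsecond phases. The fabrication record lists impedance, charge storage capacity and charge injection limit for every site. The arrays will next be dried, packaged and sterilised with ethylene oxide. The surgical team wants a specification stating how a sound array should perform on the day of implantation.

The specification must come from arrays that have been sterilised and rehydrated. A cool process and a covalently bound dopant make the fabrication values seem reusable, but the charge injection limit (CIL) should be expected to fall. Charge storage capacity may initially conceal the change, because a slow voltage sweep does not show what a coating can deliver in a brief pulse.

1. Soak test arrays in buffered saline for 24 hours. Record impedance, storage capacity and CIL.
2. Obtain CIL with charge-balanced biphasic pulses of 100 microseconds per phase. Subtract the immediate access voltage from the voltage at the end of the cathodic phase, and increase the current until the remainder reaches −0.6 V against Ag/AgCl. Then CIL = current × phase width ÷ geometric area. Amperes, seconds and square centimetres give coulombs per square centimetre.
3. Dry, sterilise, aerate and fully rehydrate those arrays, then repeat every measurement with identical settings. This is the essential step. Take control arrays through drying and rehydration alone.
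4. Average the sites of each array and divide its final mean by its initial mean. Write the expected values and tolerances from the sterilised results.
5. Advance test arrays into 0.6% agarose at 2–6 mm/s, measuring in the gel and after withdrawal. Little further change in CIL is expected. Use the sterilised values as the reference, or processing losses will look like insertion damage.
6. Examine the coating for detachment, which good electrical readings cannot exclude. Agarose may miss failures that occur in tissue, so favour low-swelling coatings, insert them dry and avoid reinsertion.
7. After implantation, recheck polarisation at the working pulse width, since saline cannot establish a safe limit in brain.

The coating should still substantially outperform bare platinum. However, evidence for the loss is sparse and its cause is unsettled. Its size must come from the paired measurements, as no general correction factor is established.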